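How much should you break to learn what one thing does? Replacing every aromatic residue in the protein TDP43's disordered segments stops droplet formation and impairs RNA splicing, so droplets seem essential. Yet two tryptophans support splicing separately. Changing only phenylalanines stops droplets and largely spares splicing. Broad interventions remove extra functions, making the intended one look too important.

**Exercise**

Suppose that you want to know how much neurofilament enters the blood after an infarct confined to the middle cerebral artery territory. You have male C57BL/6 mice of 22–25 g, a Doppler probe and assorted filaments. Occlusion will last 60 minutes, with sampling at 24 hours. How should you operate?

**Solution**

The customary closure of the common carotid resembles the wholesale substitution. Its unintended casualty is the posterior cerebral artery, which depends on carotid flow in about half of these mice. Posterior infarcts can roughly double the lesion, so you would probably overestimate release from the intended territory.

Keep the common carotid open, enter through the external carotid stump, and use a 1.5 mm coating, since longer ones can cover the posterior artery's origin. Unlike the smaller mutation, this gentler operation needs an addition: tie the pterygopalatine artery during occlusion, or collateral flow leaves infarcts variable. Aim for a Doppler fall above 80%. Findings vary among laboratories, so inspect each hippocampus and thalamus for infarction.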